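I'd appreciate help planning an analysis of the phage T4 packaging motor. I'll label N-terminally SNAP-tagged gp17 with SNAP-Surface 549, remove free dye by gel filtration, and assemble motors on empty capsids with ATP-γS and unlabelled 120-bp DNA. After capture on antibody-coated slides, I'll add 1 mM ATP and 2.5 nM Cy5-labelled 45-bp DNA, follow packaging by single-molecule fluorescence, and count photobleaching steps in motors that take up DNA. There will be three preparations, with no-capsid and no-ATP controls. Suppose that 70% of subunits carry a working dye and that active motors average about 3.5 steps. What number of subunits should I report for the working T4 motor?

If each subunit independently has a 70% chance of carrying a working dye, the mean step count is 0.7 times the number of subunits. An average of 3.5 therefore gives five. Motors with no working dye could be overlooked, but they would make up only about 0.2% of pentamers, so that correction is negligible.

One risk is undercounting through nearly simultaneous bleaching or bleaching before the counting record begins. A hexamer should average 4.2 steps, so about one step in six would have to be lost for it to give 3.5. That is unlikely with a handful of bright dyes and well-resolved traces, provided green illumination is recorded from the start. Merged events should often appear as drops of double height, and initial brightness provides a cross-check.

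Another is that the counted gp17 might not belong to a functioning motor, or that the tag might change assembly. Selecting particles that take up DNA, supported by the no-ATP control, shows that the tagged motors work, while the no-capsid control measures stray protein on the surface. SNAP is monomeric and so has no tendency to build extra subunits into the ring. Additional gp17 stuck to capsids would have to average about one copy per particle to make a tetramer look like a pentamer, and variable sticking should leave a conspicuous tail above five steps.

The number to report is five gp17 subunits per working motor. Support it with a binomial fit to the step histogram, which for a pentamer should show about 3%, 13%, 31%, 36% and 17% of motors with one to five steps, respectively. A hexamer would instead give about 12% with six steps. The count establishes how many subunits are present in an active motor, without requiring that all five be catalytically active.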